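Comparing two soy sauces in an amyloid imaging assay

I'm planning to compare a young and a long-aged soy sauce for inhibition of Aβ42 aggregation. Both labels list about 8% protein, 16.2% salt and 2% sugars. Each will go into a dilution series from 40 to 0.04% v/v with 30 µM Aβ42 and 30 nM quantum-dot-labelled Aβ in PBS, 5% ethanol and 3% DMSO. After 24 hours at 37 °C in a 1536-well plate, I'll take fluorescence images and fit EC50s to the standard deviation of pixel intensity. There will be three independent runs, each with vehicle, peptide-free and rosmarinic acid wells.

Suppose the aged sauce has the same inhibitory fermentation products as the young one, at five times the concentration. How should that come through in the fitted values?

Five times the inhibitor means the same dose arrives in one-fifth the volume of sauce. That holds even if the inhibitors are used up binding your 30 µM peptide, since both sauces face the same demand.

Salt could disturb this scaling, because equally inhibitory dilutions carry different amounts. The sauces are roughly 2.8 M NaCl, adding 1.1 M at 40%, 28 mM at 1% and 3 mM at 0.1%, against about 150 mM in PBS. Aggregation and quantum dot stability may change in the top wells, but salt should distort the midpoints only if they lie at several percent or more.

Colour could also lower the pixel standard deviation by dimming the image, favouring the darker sauce. Assuming a rough neat absorbance of 10 per cm and a 1–2 mm path, absorbance is 0.4–0.8 at 40% but only 0.01–0.02 at 1%. Again, this mainly affects the top of your thousandfold series, and mean intensity will reveal it.

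Expect the aged sauce's EC50 in % v/v to be about one-fifth of the young one's, a leftward shift of 0.7 log units. Exclude clearly dimmed top wells, and extend the series downward if the young sauce's EC50 is near or below 0.2%.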